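Filters tuned to ordinary positives selectively remove unusual ones, and the resulting gap is easily mistaken for a negative finding.

In functional MRI, EEG equipment can dim a stretch of cortex until it falls below the software's brightness threshold. That tissue is omitted from the statistics, and the map appears to show that nothing happened there.

In recordings from small immune cells, electrical leak shifts the voltage at which faint proton currents change direction. Demanding the textbook value would probably exclude many cells with working channels. Both rules hide something real.

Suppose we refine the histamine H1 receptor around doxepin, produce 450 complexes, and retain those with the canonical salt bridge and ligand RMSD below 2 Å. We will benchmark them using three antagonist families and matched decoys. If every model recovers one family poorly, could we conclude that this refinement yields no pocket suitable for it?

Here too, a gate precedes the measurement. Complexes with unconventional poses correspond to the dim cortex and faint currents, and their pockets may accommodate chemistry unlike doxepin's. We would risk reporting as absent a model that we had deleted.

Screening quality cannot be read reliably from pose. A flipped or contact-missing complex can be the strongest model, and a near-native one weaker than the crystal. Before drawing conclusions:

1. Rank all complexes by equally weighted, normalised docking and protein-quality scores, and keep about 25 regardless of pose.
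2. Cluster their interaction fingerprints, starting at Jaccard distance 0.6.
3. Benchmark the crystal and each cluster's top member, including singletons, keeping the best of three docking runs.
4. Compare each family's enrichment at 1%, 5% and 10%, and verify any gain on held-out actives.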